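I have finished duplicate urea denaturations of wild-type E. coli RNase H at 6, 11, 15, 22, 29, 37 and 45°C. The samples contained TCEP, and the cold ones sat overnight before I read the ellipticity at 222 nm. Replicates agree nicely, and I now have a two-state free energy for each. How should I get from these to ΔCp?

Fit only 15 to 45°C, using ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, where ΔHs is the enthalpy at the temperature of maximum stability, Ts. Below 15°C, this protein's apparent ΔG reaches a cysteine-dependent plateau that neither TCEP nor overnight incubation removes. Including that region would make the curve too shallow and ΔCp too low.

Plot your 6 and 11°C values against the extrapolation to confirm that they sit above it beyond uncertainty, and report their exclusion. Finally, check that starting at 22°C leaves ΔCp unchanged within error.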